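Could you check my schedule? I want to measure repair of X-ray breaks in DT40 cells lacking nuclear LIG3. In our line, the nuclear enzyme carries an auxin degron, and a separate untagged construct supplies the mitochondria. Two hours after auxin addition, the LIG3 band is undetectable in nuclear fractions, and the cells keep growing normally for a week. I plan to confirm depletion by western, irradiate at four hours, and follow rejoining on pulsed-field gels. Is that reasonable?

Yes, you can schedule this from the western.

Blots can mislead after conditional deletion of the LIG3 gene in DT40. There, extract ligation collapses by days 2 to 3, but the band lingers beyond the onset of apoptosis around day 4. Those experiments are timed by plasmid joining in whole-cell extracts, which mainly reports LIG3. Labs differ on that mismatch, so if you ever switch to gene deletion, compare band and activity yourself.

Your band is gone in two hours and your cells stay healthy, so no lingering signal is holding you up while the culture dies.

1. Split the culture into auxin and vehicle arms, and include auxin-treated parental cells.
2. At four hours, take nuclear fractions to blot beside a loading control and dilutions of the vehicle sample.
3. Irradiate, keeping auxin present throughout recovery.
4. Compare the fraction of damage remaining over time across independent cultures.

Normal rejoining would be plausible, since LIG4 repairs most double-strand breaks and LIG1 supports alternative end joining. Report nuclear LIG3 as depleted below your detection limit.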